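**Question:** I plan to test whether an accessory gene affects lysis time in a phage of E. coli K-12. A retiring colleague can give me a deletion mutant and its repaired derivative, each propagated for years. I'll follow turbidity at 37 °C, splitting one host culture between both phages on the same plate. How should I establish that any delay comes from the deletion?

**Best answer:** Most people would worry about the host's growth phase, but splitting one culture takes care of that.

I'd think about those years of propagation. Lineages gain and lose functions that nobody is watching, and the consequences get blamed on whatever the next user changes. The liver cancer line HepG2, for instance, has almost no RNA for the normally widespread enzyme NSD1, so an uneventful knockdown can be misread as evidence that another enzyme covers for it.

Your unexamined material is the rest of each phage genome. A stray change slowing the mutant would give your gene a false role, and one slowing the repaired phage could hide a real role. Herpesvirus pairs can be correct at the target and still differ by a dozen or more protein-altering mutations. For your phages, that's only grounds for checking.

Sequence both complete genomes from the lysates you'll actually use, then avoid further propagation. Align them to one reference, confirm the deletion's ends, and compare variants everywhere else. If the deletion is the only difference, you can assign the delay to it. If not, get a pair remade from one clone and sequence those before timing lysis.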